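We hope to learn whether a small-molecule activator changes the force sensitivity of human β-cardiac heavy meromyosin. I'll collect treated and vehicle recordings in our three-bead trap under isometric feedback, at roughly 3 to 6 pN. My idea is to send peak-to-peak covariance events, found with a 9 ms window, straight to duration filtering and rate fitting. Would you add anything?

I would add a force check before filtering. With feedback, momentary covariance rises can be counted as detachments, even peak to peak, so single attachments could be split. In both groups, align motor-bead force from gaps under 18 ms, twice your window, with definite detachments at similar loads. Look for force that remains after those have relaxed. Where it does, bridge only gaps that are under 18 ms and never drop to baseline. This remedy hasn't been validated, so show fits with and without it. Use bridged events where force remains, and leave normally relaxing gaps alone.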